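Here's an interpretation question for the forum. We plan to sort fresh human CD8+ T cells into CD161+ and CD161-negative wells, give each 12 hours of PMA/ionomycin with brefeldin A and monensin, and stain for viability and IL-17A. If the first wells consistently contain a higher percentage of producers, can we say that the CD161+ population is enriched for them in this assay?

Best answer: Combining marker-defined groups with harsh treatment can mislead, because affected cells may lose the marker. Cells killed by a fluorescent virus, for instance, can go dark and pass for uninfected. Likewise, PMA/ionomycin lowers surface CD161, apparently through internalization, which is why mixed cultures are best stained for it after permeabilization.

That error requires identity to be read after treatment. Yours is settled at the sorter, while the cells are resting, and losing CD161 cannot move a cell into another well.

So yes, that conclusion would hold. Stain IL-17A as planned, and compare the percentage of live cells producing it between each donor's two fractions.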